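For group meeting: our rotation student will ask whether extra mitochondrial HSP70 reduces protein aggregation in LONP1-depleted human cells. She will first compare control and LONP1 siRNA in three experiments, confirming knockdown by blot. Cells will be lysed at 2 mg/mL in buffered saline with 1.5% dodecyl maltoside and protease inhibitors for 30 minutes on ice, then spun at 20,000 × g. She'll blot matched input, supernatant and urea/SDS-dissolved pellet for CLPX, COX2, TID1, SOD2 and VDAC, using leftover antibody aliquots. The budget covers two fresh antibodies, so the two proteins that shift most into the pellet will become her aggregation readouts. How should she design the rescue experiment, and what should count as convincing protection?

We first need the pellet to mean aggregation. Would it mean that equally for all five proteins? COX2 and VDAC sit in membranes, so they could sediment with poorly dispersed fragments. If that happened only in depleted cells, clean controls and consistent replicates would not warn us.

Which protein actually misleads had to be learned by trying it. COX2 can enter the pellet after LONP1 loss and then be mostly released by sonication, whereas CLPX and TID1 generally resist. Support is limited, and either loose aggregates or unextracted membrane could explain it. She can test this by sonicating half of each pilot lysate in its detergent, with about eight 5-second pulses on ice, before spinning both halves.

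The two largest shifts that persist should get the fresh antibodies, and COX2 qualifies only on those terms. She should then compare HSP70 with vector under both siRNAs in three independent experiments, keeping the sonication. We would be convinced by a reproducible fall in both insoluble fractions, with protein returning to the supernatant and knockdown equally deep.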